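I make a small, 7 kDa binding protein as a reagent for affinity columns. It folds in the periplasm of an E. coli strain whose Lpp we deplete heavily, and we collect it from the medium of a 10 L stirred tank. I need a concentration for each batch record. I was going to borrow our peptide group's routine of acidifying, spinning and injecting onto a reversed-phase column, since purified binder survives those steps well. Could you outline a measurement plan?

Start by heating untreated culture supernatant in SDS sample buffer and measuring the binder on a Tricine gel. Remove only the cells beforehand, with no filtration or ultracentrifugation.

Cells this short of Lpp can shed outer membrane vesicles in a tank. Product inside them probably escapes acid extraction, leaving little for HPLC to detect. Purified binder has no membrane around it, so its survival cannot settle the matter. This problem is known from a single fusion peptide, and you will need to check whether your protein shares it.

1. Run several sample dilutions with a purified binder series and a preinduction control on each gel.
2. After Coomassie staining, read the full-length band within the linear calibration range.
3. Calculate g/L as band micrograms per microliter of original supernatant loaded.
4. Assay matching early, middle and late samples by the borrowed routine.

Enter gel values in your batch records unless HPLC agrees within replicate error at every stage. Those values include any enclosed binder, so your purification may deliver less.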